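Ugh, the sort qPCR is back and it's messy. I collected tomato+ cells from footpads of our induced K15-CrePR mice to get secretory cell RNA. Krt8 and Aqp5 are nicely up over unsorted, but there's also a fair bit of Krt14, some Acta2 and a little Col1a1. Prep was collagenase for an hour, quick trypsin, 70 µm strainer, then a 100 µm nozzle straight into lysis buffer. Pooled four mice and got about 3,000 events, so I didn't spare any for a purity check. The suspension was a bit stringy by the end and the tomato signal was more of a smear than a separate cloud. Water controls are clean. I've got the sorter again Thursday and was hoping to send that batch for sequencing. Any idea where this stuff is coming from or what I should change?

Krt14 and Acta2 point to myoepithelial cells, which could get in two ways. They wrap the secretory layer tightly, so they may be stuck to your tomato+ cells. The stringiness suggests DNA from dead cells, which glues cells together and comes with free RNA and debris, and that could explain the smear and the Col1a1. They may also be red themselves if you induced adults, which no cleaner prep will fix. K15-CrePR tends to mark both coil layers in mature glands, even with a short pulse, but favors secretory cells in young pups. That may not hold in every colony, so check yours.

Before Thursday, look up the induction age and stain induced pad sections for K8 and SMA to see whether any red cells are myoepithelial. Then change the following:

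- Add DNase I at about 100 µg/ml during digestion and after trypsin, in buffer with magnesium and calcium and no EDTA. Mince finely, triturate gently, and give trypsin 5 to 10 minutes before quenching with serum.
- Wash twice, filter at 40 µm just before sorting, and keep the cells cold in 2% serum.
- Gate out dead cells with DAPI and doublets on both forward and side scatter. DRAQ5 helps exclude debris without nuclei.
- Set the gate using a tomato-negative footpad, plotting tomato against a green channel to expose autofluorescence. Take only the bright cells, in purity mode.
- Add EpCAM to exclude fibroblasts, and CD49f and CD29 to gate against myoepithelial cells, which are high for both. This is essential if both layers are red. Check that the epitopes survive your digest.

Spend 100 to 200 events on a slide at the start of the sort and look at them. Red cells with dark partners mean doublets, red fragments mean debris, and single red cells that stain for SMA mean the driver. If it is the driver, try inducing future litters on postnatal days 5 to 9, check specificity at day 22, and age them for sorting. A thousand clean cells are enough for a low-input kit such as SMART-Seq.

I'd freeze Thursday's lysate and send it only if qPCR on a little of the amplified cDNA shows Acta2, Krt14 and Col1a1 well below unsorted. If they persist, sort single cells into plates for sequencing, so you can identify and drop the contaminants afterward.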